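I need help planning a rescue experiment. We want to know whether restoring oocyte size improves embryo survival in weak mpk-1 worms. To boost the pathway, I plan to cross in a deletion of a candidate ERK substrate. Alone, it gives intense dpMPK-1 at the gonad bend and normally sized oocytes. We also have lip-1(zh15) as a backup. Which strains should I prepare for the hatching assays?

Added dpMPK-1 at the bend does not show that more signal reaches the processes controlling oocyte growth. Animals lacking rskn-1 resemble your deletion, yet that mutation further enlarges weak mpk-1 oocytes and counteracts activated Ras. Your intended rescue could thus worsen the defect. One plausible but unproven reason is that a substrate can both carry the signal and dampen upstream activation. The rskn-1 evidence comes from one allele and is mostly qualitative, so establish your own deletion's direction first.

1. Locate the change. Prelabel mutant and wild-type gonads with different marker antibodies, combine them for dpMPK-1 staining, and image them on one slide with exposure fixed on wild type. Assess early pachytene, midpachytene, the loop and proximal oocytes separately.

2. Compare that map with morphology. Activated Ras is thought to shrink oocytes by switching MPK-1 on in early pachytene. If your increase is restricted to the loop, with normal oocytes, take reduced output seriously.

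3. Make the decisive crosses, to weak mpk-1 and to let-60(gf). A useful booster should ease the large oocytes of the first and intensify the small oocytes of the second. If you see the reverse, drop it as a rescue tool.

4. Run wild type, singles and doubles at both 20 and 25 °C, because even a null's phenotype can depend on temperature.

5. Verify output independently. Rescue should improve HTP-1 phosphorylation, while pachytene nuclei persisting past the loop suggest signaling is still low. Size alone is insufficient, as ooc-5 mutants have small oocytes with normal dpMPK-1.

6. Give your backup the same tests. Labs describe reduced, normal or elevated staining with zh15, and nobody has explained why.

Start hatching assays once a double shows restored size and output. Include wild type and both singles, since the added mutation could affect survival independently.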